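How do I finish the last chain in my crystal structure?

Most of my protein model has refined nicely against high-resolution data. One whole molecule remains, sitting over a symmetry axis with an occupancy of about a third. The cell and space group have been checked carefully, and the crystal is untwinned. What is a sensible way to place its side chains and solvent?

It overlaps its mate, which no contour level can fix. Build in a temporary tripled cell whose symmetry permits clash-free packing, with ordered chains three times and this molecule once, all fully occupied. Reindex accordingly, for example (3h, k, l). Above all, extend your existing free-R flags to the unmeasured reflections, so REFMAC5 fills them in and separates the densities. Keep translated chains identical while rebuilding, and validate geometry, because the map is heavily model-biased. For deposition, collapse to the true cell, restore 0.33 occupancy and refine against the original data.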